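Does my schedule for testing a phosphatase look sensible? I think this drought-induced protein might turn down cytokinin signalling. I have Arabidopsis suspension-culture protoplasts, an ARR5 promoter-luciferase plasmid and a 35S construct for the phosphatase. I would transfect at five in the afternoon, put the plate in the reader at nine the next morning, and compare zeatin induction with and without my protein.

**Best answer:** Transfect in the morning and start reading about six hours later, adding zeatin or mock an hour after that. By your planned sixteen hours, basal luciferase will have risen enough to mask most of the induction.

Also add 1 µg ARR2 plasmid per 200,000 protoplasts, both with and without the phosphatase. Even at six hours, ARR5 alone responds so weakly that a real inhibitor could disappear in the noise. ARR2, a B-type response regulator, boosts the response enough for you to see whether your protein reduces the zeatin-minus-mock signal.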